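How much really disappears when a sample is treated roughly? I've been reading that bacteria in ethanol-preserved milk can keep enough DNA for sequencing through a digestion meant to remove the cow's. I would have expected them to be too leaky, and their tolerance is unexplained.

Pigmented rat eyes, similarly, can retain most of a drug during a short formalin soak, again for unknown reasons, though albino eyes lose more. Both cases suggest that enclosed or anchored material is easily written off too soon.

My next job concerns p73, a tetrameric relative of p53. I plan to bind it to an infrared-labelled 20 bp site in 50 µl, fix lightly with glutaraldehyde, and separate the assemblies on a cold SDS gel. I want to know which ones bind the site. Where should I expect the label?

My instinct says at the front, but that is another untested prediction of total loss. The duplex is my bacterial DNA or drug, and SDS is what supposedly removes it. If some stays, ignoring the upper gel would cost me the answer.

With mildly fixed p53, duplex accompanies the tetramer and larger bands, although glutaraldehyde reacts poorly with it. One gel thus shows size and DNA carriage. The mechanism is unknown, so for p73 I can only suspect it. I'll titrate glutaraldehyde from 0.01% to 0.5%, choose a low effective dose, and run fixed, unfixed and probe-only lanes unheated. Retention should show as dye overlying the protein ladder in the fixed lane alone.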